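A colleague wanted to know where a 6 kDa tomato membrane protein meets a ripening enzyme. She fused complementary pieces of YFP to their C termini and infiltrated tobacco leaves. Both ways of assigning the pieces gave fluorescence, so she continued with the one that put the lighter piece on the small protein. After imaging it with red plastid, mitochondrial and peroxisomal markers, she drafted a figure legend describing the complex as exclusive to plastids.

The word "exclusive" is not yet supported, because the pairing she set aside may glow in different organelles. Either fragment can obstruct a targeting signal, and even the lighter one, at about 9 kDa, outweighs her protein.

She should image both pairings against all three markers, making six mixes plus negative and single-fluorophore controls. Each strain should start at an OD600 of 0.1, with live imaging on day three. Across three experiments, she should score each pairing separately in about ten regions, using Pearson and thresholded Manders coefficients with Costes randomization.

Two other choices can change the location. She should move the tag to the small protein's N terminus, and titrate the inoculum to see whether the pattern depends on expression. Imaging each protein alone with full-length YFP will show where it goes without its partner.

If configurations disagree, the legend should describe each, pending immunolocalization of untagged protein. How often tags hide a compartment is unknown, so she needs to check her own pair.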